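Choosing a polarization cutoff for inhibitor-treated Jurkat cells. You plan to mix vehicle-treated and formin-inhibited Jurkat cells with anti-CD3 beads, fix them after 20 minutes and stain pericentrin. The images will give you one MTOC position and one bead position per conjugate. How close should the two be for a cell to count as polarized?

Move the assay to a flat stimulatory surface before choosing a cutoff. Jurkat cells can engulf anti-CD3 beads, and no distance threshold separates an internal bead from one at a synapse.

1. Coat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C.
2. Keep 1 × 10^5 cells on ice with 1 µg/ml anti-CD3 (UCHT1) for 20 minutes.
3. Plate them for 15 minutes at 37°C, then fix for 20 minutes in warm 4% paraformaldehyde.
4. Stain the MTOC and collect z-stacks of random fields, scoring every cell and at least 70 per treatment.
5. Count MTOCs that are centered and at the glass in both xz and yz views. Derive any numerical cutoff from cells on a non-activating adhesive surface.

If you need beads, apply fluorescent anti-mouse IgG to fixed, unpermeabilized samples. Free beads label, while enclosed beads stay unlabeled. With a membrane stain, classify 50–100 contacts per treatment. Keep beads only if uptake is rare and similar in both treatments, scoring external beads and reporting exclusions. Otherwise, use the glass.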